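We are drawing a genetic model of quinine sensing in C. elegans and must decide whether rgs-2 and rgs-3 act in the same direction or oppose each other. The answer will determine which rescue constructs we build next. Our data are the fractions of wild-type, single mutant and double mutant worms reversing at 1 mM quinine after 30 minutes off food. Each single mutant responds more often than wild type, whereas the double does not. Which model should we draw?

Begin with what produces each fraction. Suppose that sensory signaling equals a baseline plus an excess from each missing inhibitor, and that food deprivation gradually dampens the total. Moderate excess enhances avoidance, but above some ceiling synaptic output falls.

A mutant therefore looks defective until its signaling drops below the ceiling. Starting higher, the double should cross later. This explanation is unproven, but fits a switch near 30 minutes in singles and 45 to 60 in the double. Two mutations acting alike can thus appear opposed at 30 minutes.

Because wild-type avoidance also declines, the quantity needed at each dose is a curve:

D(t) = mutant fraction responding at time t − wild-type fraction responding at time t.

Measure every genotype at 10, 30, 45 and 60 minutes with buffer, 1 mM and 10 mM quinine, using at least 40 fresh animals per condition across three days. Test the genotype-by-time interaction, and continue if D is still rising.

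Draw the model afterward. Delayed hypersensitivity in the double, with recovery at 10 mM, would support action in the same direction.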